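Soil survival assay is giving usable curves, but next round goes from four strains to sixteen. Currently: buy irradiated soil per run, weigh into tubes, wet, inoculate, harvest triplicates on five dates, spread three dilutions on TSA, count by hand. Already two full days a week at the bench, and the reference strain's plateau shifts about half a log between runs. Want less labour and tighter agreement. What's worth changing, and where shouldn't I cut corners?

Change the plating first, and buy one soil lot for the whole study. Sixteen strains means 240 tubes and 720 spread plates per run as you do it now, and soil bought per run is the likeliest source of your shifting plateau.

Make dilutions in 96-well plates with a multichannel and spot 10 µL drops on well-dried square TSA plates, with several samples per plate. Count spots with about 3 to 30 colonies while they're small, using three spots per dilution, and photograph the plates so you can count later. Check this against spreading on a dozen samples first. Keep spread plates for strains that swarm and for samples near the detection limit, since the smaller volume costs sensitivity.

Have the soil sieved, mixed and irradiated together, then store it dry, sealed and cool. Fill tubes with a sterile calibrated scoop, checking a subset by weight. Moisture is the next likeliest source of drift, so wet to a fixed fraction of water holding capacity, around 50 to 60%, equilibrate for the same time each run, and weigh a few tubes to track evaporation. Use washed inocula at a consistent growth stage and density.

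Don't economize on independent replicates, the day zero count, uninoculated controls or a fixed extraction time. Start each triplicate from a separate culture, and keep destructive harvests, because resampling disturbs the soil. If the work needs splitting, run three staggered blocks, each with one replicate of every strain including the reference, so that block differences can't masquerade as strain differences. Drop to four dates only if your existing curves give the same conclusions without the fifth.

The controls matter because bacteria such as Deinococcus can survive even 50 kGy in dry soil, and any that regrow could be counted as your strain on TSA. Your lot may well be clean, but plate wetted, incubated controls at every harvest and keep those plates a week. If anything grows, check colony identity before trusting those counts, then autoclave all future tubes of soil alike shortly before inoculation and retest.

Before scaling up, run the reference twice in the new lot with these controls. If it still moves by half a log, look at extraction and incubator temperature, and analyse each strain relative to the reference in its own block.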